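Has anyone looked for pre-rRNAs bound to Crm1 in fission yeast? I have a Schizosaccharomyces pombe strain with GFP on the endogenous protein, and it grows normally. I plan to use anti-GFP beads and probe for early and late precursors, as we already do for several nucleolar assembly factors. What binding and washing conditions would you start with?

Most people would reuse their Tris/acetate/magnesium/Triton buffer, but in budding yeast it can lose all Crm1-bound pre-rRNAs, including 35S. Try 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. Use everything listed, without adding Ran. The evidence is slim and may not transfer to your species, so run both buffers on halves of one extract. Trust a negative for early precursors only if pre-40S and pre-60S cargoes come down.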